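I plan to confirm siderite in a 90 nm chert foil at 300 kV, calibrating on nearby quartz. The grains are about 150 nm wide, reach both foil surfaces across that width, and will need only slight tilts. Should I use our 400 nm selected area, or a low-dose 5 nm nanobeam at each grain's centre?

Camera-length error is the customary concern, but your quartz calibration covers it. Any small crystal in a crystalline host also raises the question of overlap: electrons that cross both lattices produce strong host spots and extra, doubly diffracted ones. With siderite buried in quartz, that confuses indexing enough that you would first let the beam amorphize the quartz, which loses its order sooner.

That requires quartz in the beam path, however. Your grains run from surface to surface, so a central nanobeam at slight tilt crosses only the target, whereas the 400 nm area would take in mostly host.

Choose the nanobeam and keep the dose low, with no preliminary irradiation. Index spacings and angles on several grains, looking for 3.59, 2.79, 2.35 and 1.73 Å.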